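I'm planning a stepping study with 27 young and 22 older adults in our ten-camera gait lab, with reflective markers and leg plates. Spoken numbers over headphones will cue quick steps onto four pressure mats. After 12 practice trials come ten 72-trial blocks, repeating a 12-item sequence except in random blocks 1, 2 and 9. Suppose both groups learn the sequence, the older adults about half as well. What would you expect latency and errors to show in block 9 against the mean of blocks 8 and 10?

Let's sketch latency across the ten blocks. It falls early as people get used to the cues and mats, then falls further as the repeating sequence lets them anticipate the next step. In block 9 we remove that predictability, and in block 10 we restore it. Averaging blocks 8 and 10 gives us a comparison centred on block 9, which largely cancels steady practice gains or fatigue.

Now we should ask whether markers, leg plates and cameras might make people step cautiously. They could, especially older adults concerned about balance. But the equipment is the same in all three blocks, so a constant slowing drops out of our subtraction. To erase the effect, caution would have to stop people using their sequence knowledge almost entirely, even after hundreds of steps in the setup. That seems unlikely with lightweight markers and instructions to step quickly. Someone can wait for the spoken number and still recognise it and shift their weight sooner when it is expected.

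We should also consider how much room errors have to change. Four distinct spoken cues and four mats make a fairly easy task, so accuracy will probably be near ceiling. A few anticipatory wrong steps may appear when the sequence disappears, but a large increase would require people to commit regularly before hearing the cue. Low error rates would therefore leave the latency result intact.

We should expect latency to rise in block 9 relative to the mean of blocks 8 and 10 in both groups, with the older adults' increase about half that of the young adults. As a rough illustration, a 60 ms cost in the young would go with about 30 ms in the older group, on top of their probably slower baseline. Errors should stay low, either unchanged or slightly higher in block 9, with little clear age difference in that change.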